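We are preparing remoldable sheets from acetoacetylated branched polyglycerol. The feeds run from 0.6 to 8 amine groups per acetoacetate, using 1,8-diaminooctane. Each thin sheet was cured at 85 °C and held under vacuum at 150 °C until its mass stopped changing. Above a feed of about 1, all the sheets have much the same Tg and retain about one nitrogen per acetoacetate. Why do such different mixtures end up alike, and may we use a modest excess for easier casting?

The result follows from tracking what occupies each acetoacetate site. Let b be the fraction in bridges, p the fraction carrying a pendant diamine, c the fraction in cyclic aminals and u the unreacted fraction. Then b + p + c + u = 1.

A bridge shares two nitrogens between two sites, whereas a pendant unit or ring puts two on one site. Once free diamine is gone, nitrogen per site is

N = b + 2p + 2c = 1 + p + c − u.

Nitrogen alone therefore cannot prove crosslinking, because unreacted sites can offset the others. Take the terms in turn.

First, decide whether c matters. A pendant amine attacking its own enamine makes a ring of n + 3 atoms for a spacer of n. With 1,3-diaminopropane this is a six-membered ring, which probably explains why excess of that reagent lowers Tg despite stripping. Your spacer has eight atoms. An eleven-membered ring is unfavorable, so set c ≈ 0 and proceed normally.

Second, consider u. With enough amine and a full cure, it approaches zero. The routine infrared check is that bands at 1739 and 1714 cm⁻¹ give way to enamine bands near 1649 and 1597 cm⁻¹.

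Third, consider p. Transamination converts two pendant units into one bridge and one free diamine. Vacuum removes the diamine and pulls this equilibrium toward bridges. With c and u negligible, p ≈ N − 1, which is near zero for your sheets.

It follows that b approaches 1 for every feed at or above stoichiometry. The sheets converge on much the same network, and your level Tg agrees with that.

You may use the modest excess. Keep stripping to constant mass, report the plateau Tg with its transition width, and measure swelling or rubbery modulus if you need a figure for crosslink density.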